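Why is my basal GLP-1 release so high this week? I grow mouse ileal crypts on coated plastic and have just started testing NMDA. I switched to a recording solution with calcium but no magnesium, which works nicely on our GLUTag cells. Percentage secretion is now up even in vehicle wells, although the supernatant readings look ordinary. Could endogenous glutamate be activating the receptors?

High percentages with ordinary supernatants arise when the lysate shrinks, since secretion is 100 × supernatant / (supernatant + lysate). Your crypts may be detaching, which can happen quickly without Mg²⁺ despite calcium, even though GLUTag cells cope. The evidence is anecdotal, so count the same fields before and after incubation. Repeat with 1.2 mM Mg²⁺ throughout, and spin the supernatants. Reduce it during stimulation only if a full-length pilot shows unchanged attachment, LDH leakage, basal release and forskolin/IBMX responses. Residual channel block means a negative result won't exclude receptors.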